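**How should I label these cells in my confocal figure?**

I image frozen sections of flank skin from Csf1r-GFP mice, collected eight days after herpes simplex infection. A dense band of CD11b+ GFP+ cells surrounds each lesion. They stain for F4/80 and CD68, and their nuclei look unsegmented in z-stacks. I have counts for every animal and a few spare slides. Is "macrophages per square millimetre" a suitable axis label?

**Best answer**

Stain those spare slides for Ly6G and Ly6C before you decide. Infected mouse skin can contain Ly6G+ cells with every feature you list, including the nuclear shape. They lack CX3CR1 reporter expression, so they probably do not come from monocytes. Your observations would agree just as well whichever population made up the band. Day eight is no reassurance, because these cells can arrive after monocytes and outnumber them by then.

Use clone 1A8 for Ly6G, since anti-Gr-1 also binds Ly6C. Score individual CD11b+ GFP+ cells as Ly6G+ or Ly6G−, checking through the stack so that touching neighbours do not pass for one double-positive cell. The Ly6G− count is your maximum for monocytes/macrophages, as it may include other cells, such as dendritic cells. If the band is too crowded to score, run flow cytometry on matched skin. Separate CX3CR1-GFP mice would help with any doubtful population.

If Ly6G+ cells prove rare, this worry goes away. Meanwhile, label the axis "CD11b+ Csf1r-GFP+ F4/80+ CD68+ cells per square millimetre."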